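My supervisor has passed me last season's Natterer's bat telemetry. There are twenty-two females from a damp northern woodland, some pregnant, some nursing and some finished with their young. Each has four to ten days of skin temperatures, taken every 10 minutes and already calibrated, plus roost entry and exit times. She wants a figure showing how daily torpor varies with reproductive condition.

In a cool climate, a bat's skin can read low for days on end, sometimes even as she sets off to feed. Whatever warm readings exist will be at the top of her distribution, but I can't count on them being common or occurring at dusk.

That undermines both of my first ideas, the mode and the last value before exit. If a female left reading 24°C and I subtracted three degrees, an afternoon at 22°C would count as normal. My post-lactating animals are the likeliest to lose torpor this way, so the figure itself would be biased.

I'll start by gathering every valid reading from a female into one set. Her boundary will be its 80th percentile minus 3°C, so 35.5°C would give 32.5°C.

Then comes the part that deserves most of my time. Is that percentile really a warm bat? It can be only if she read warm for more than about a fifth of the record. I'll look at all twenty-two traces with percentile and boundary marked, and line up the boundaries by class. Any in the twenties, or any that let extended cold go unscored, get flagged. Those females stay in, with durations shown as "at least". If one never warmed, changing the percentile won't help.

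For scoring, I need at least two low readings in a row. Each day runs from her last entry to her next exit, switching to midnight-to-midnight when she spends the night inside. I'll remove days with over 60 minutes lost, sum the bout minutes and note the lowest temperature.

Finally, this is a rule of thumb, and skin can be several degrees off core temperature. I'll redraw the figure using a higher percentile, different margins and only unflagged females. If the class pattern holds and the daily lows agree, I'll trust it more.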